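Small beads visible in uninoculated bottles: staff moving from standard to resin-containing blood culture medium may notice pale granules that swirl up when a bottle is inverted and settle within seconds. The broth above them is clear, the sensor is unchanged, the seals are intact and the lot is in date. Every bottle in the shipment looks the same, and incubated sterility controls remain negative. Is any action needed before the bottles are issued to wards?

No, the bottles can be issued as usual once your routine lot acceptance is recorded. The granules are the resin beads, which are there to adsorb antibiotics in the patient's blood and improve recovery. They are meant to swirl up and settle quickly, and the clear broth, unchanged sensor, intact seals and negative sterility controls all fit a normal product.

Since the medium is new to staff, send a short note with the first delivery, ideally with a photograph, so that good bottles aren't discarded or returned. It could cover these points:

- Pale beads are normal and do not need to dissolve.
- Adult bottles usually take 8 to 10 mL of blood, and paediatric bottles should be filled according to their label.
- Bottles should stay upright during filling, then be inverted gently to mix and sent promptly without refrigeration.
- Cultures should still be taken before antibiotics whenever possible, because resin does not neutralise every drug.
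- As with any bottle, staff should set it aside if it has cloudy broth, a bulging septum, a leak, a crack or a changed sensor before use.

In the laboratory, beads can occasionally block a subculture needle or stop a smear spreading evenly. After mixing a positive bottle, let them settle for a few seconds before drawing off broth. If you run MALDI-TOF or molecular panels directly from positive bottles, check that the new medium is covered by the instructions or your own verification.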